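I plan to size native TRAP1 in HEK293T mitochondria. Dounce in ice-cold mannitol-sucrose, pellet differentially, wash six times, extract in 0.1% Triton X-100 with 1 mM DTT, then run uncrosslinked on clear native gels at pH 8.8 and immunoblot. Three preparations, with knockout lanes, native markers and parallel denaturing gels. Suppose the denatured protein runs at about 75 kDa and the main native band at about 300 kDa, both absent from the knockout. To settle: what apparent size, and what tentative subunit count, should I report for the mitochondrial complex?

Let's start with what the controls buy us. The knockout tells us that both bands contain TRAP1, and 300 divided by 75 gives four. We then have to ask whether extraction made that species, and whether our ruler suits it.

Could the buffer assemble it? It would have to drive most of the protein into one discrete new species. TRAP1 is a soluble matrix protein, 0.1% Triton is mild, and 1 mM DTT discourages stray disulfides. Extraction also dilutes the crowded matrix, which favours dissociation. We would expect nonspecific aggregation to give smears or material in the well, and a soluble protein is unlikely to carry much detergent. An artificial main band is therefore unlikely.

The ruler deserves more thought. Without Coomassie, each protein migrates according to its own charge and shape, so those effects don't cancel between TRAP1 and the markers. At pH 8.8, mature TRAP1 should be negatively charged and enter the gel, but Hsp90-family dimers are elongated and can run slowly. For a 150 kDa dimer to explain our band, we need a twofold error. Errors of tens of percent would be unsurprising, and twofold is possible, particularly on a fixed-percentage gel. That keeps the count tentative without establishing a different one.

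Finally, the blot sees only TRAP1, so a dimer carrying roughly 150 kDa of partners could run in the same place. That would require one fairly uniform partner complex to hold most of the TRAP1, whereas two dimers pairing up explains the band more simply.

We should report an apparent size of about 300 kDa on clear native gels, tentatively four subunits, consistent with a dimer of dimers. To firm up the count, we could check the size by blue native electrophoresis and measure the purified complex's mass and composition by mass photometry and mass spectrometry.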